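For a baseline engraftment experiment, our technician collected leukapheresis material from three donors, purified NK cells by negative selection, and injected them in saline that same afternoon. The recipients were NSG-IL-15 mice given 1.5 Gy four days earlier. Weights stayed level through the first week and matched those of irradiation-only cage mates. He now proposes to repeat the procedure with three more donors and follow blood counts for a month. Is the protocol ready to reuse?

Yes, he can reuse it. The hazard worth considering in this model arises when NK cells come directly out of expansion on feeders with IL-15 and IL-21. Such cells arrive activated and can cause donor-dependent weight loss within a day or two. Washing them and withholding cytokines for two to four days can prevent that, although the evidence is thin and labs disagree, so anyone adopting the step should pilot it.

His cells were purified and injected on the day of collection. They never met feeders or added cytokines, so there is no culture-induced activation to wear off. Holding them in bare medium would only delay the work and risk losing viable cells. The radiation dose is also reasonable for NSG-IL-15 mice, as his controls confirm.

He should go on isolating and injecting on the same day, with equal viable doses and a purity check for each donor. Routine weighing and the irradiation-only controls will show whether tolerability holds. Weekly counts of human CD45-positive, CD56-positive cells will then answer his engraftment question.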